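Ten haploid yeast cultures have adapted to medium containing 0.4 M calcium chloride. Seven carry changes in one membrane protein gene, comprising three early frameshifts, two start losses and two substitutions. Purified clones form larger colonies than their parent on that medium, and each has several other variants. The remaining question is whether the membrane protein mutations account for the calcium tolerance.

Each evolved clone consists of the parent, one candidate allele and other mutations. Its growth reflects all three. To isolate the candidate's effect, we need the difference between the parent with that allele and the parent without it.

A knockout measures a different quantity, the effect of having no gene. Substituting it assumes that the allele acts like complete absence. Even repeated frameshifts and start losses cannot establish this, since some functional product might remain. The two effects can have opposite signs. Agreement on another salt or a calcium signalling reporter does not supply the missing premise, because effects depend on the assay.

It follows that we should edit an observed frameshift, start loss and substitution separately into the parent's own locus, changing nothing else. Plate tenfold dilutions of the parent, edited strains and evolved clones with and without 0.4 M calcium chloride. Include a knockout for comparison, since reversals are too sparsely documented to predict.

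If an edited strain grows like its evolved clone, that allele suffices, however poorly the knockout grows. If it falls short, backcross the clone to find other contributors.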